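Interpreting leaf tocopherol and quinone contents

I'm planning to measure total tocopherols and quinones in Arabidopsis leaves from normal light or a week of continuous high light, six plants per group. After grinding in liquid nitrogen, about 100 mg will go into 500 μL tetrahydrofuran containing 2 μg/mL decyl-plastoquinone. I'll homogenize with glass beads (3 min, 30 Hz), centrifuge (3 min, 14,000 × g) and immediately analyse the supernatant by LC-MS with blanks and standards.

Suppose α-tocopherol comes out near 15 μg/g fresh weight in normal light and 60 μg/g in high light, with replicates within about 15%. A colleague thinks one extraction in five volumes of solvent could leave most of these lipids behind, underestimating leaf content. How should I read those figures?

Your internal standard starts in solution, whereas tocopherol starts inside plastids, so your colleague is right that incomplete release would go uncorrected. However, tetrahydrofuran mixes with the roughly 90 μL of leaf water to give a single phase of about 85% solvent, which readily dissolves membranes and plastoglobules. After freezing, grinding and bead beating, little should remain inaccessible. Liquid trapped in the pellet has the same concentration as the supernatant, so leaving it behind does not bias the ratio to the standard. To create your difference, recovery would have to be four times poorer in normal-light leaves, which is implausible.

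The groups may also differ in water content, which would not cancel on a fresh-weight basis. Yet even a rise in dry matter from 9% to 12% would explain only about 1.3-fold, leaving a threefold increase per unit dry mass.

I would read 15 and 60 μg/g as sound estimates of leaf content, showing a real, roughly fourfold rise per gram fresh weight, consistent with high-light acclimation. A second extraction would probably recover little beyond the carried-over liquid, so your single extraction is reasonable.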